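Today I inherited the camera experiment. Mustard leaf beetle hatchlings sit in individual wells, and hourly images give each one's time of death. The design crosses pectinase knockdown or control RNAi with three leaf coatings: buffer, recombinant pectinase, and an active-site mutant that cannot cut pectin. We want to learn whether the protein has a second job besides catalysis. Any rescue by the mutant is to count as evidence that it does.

I can think of a duller reason for the mutant to help, which is that larvae can digest it. Knockdown animals have trouble reaching protein inside leaf cells, so even micrograms on the surface could postpone death.

I will add albumin at the same mass, in the same wetting agent, to both RNAi backgrounds. I also need to verify that the mutant is inactive and that the normal enzyme works after ingestion.

My Cox model will account for plate. Normal enzyme versus mutant gives catalysis, and albumin versus buffer gives the general protein effect. Only an advantage of mutant over albumin would hint at a second job, and I would first exclude contaminants and residual activity.

For numbers, I will put both protein controls midway between the extremes. Guessing 40%, 65% and 90% survival calls for roughly 60 independent larvae per group, and more for a subtle second function.

The protein benefit may disappear in larvae that digest normally. It is not established for this system either, so my first plates will be a pilot.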